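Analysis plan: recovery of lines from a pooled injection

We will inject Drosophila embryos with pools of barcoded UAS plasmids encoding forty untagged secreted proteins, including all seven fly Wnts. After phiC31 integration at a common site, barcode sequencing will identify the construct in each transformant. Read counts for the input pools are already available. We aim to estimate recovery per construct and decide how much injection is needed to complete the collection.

Missing constructs will not automatically be attributed to sampling. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill recipients lacking Gal4, probably through unintended hsp70 activity, and additional embryos, DNA dilution or reduced temperature may not compensate. The entire library will therefore use a gypsy-flanked UAS cassette from the first round, which can permit recovery.

Because uninsulated Wg succeeds in some laboratories and the effect of pooling is uncertain, we will first inject each Wnt separately beside a harmless plasmid. Excess larval or pupal mortality will trigger redesign before pooling.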